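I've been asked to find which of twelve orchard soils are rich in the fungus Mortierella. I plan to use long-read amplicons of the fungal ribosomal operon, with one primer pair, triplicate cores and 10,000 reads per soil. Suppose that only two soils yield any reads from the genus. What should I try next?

I'd be judging absence after one selective passage of a mixture. If that passage loses certain sequences, sampling harder barely helps. Cloned pools of synthetic DNA can behave this way, for unresolved reasons: some designs stay missing despite extra colony picking. Resequencing could be my extra picking, leaving me to reject soils full of Mortierella.

In bacterial long-read 16S-ITS-23S work, a genus at 10% can read zero while appearing in other samples, so depth and positives elsewhere supply no ceiling. The cause is unknown, labs' findings conflict, and for fungi I have only a suspicion. I'll check by classifying the unfiltered reads, then testing the same DNA with short ITS amplicons, different primers, known positives and blanks. Until then, those ten soils get no percentage.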